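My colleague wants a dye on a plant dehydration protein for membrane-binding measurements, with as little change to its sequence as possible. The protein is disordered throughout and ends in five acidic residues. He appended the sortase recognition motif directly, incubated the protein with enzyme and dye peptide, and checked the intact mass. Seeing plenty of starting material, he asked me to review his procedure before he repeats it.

Most people would first incubate longer, but that invites hydrolysis and leaves the likely cause in place. Acidic residues directly ahead of the motif can hamper sortase however flexible the chain is. He should reclone with a single glycine between them and the motif, then allow about four hours at room temperature. A ten-residue glycine-serine linker would be faster but less native. Because this effect is known from very few proteins, he should confirm it with half-hourly mass spectra at his actual dye peptide concentration.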